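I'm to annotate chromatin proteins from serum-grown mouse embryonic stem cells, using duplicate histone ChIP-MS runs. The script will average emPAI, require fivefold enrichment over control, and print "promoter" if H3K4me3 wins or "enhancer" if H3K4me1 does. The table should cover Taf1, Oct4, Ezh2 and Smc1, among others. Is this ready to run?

One criterion will name everything, including kinds of protein it wasn't designed around. Markers often turn out to be shared once their use widens. I remember that the Atoh1 driver, selective for touch-sensing Merkel cells in skin, can label mostly other cells in the mouth.

What else could pass my enhancer test? Ezh2 could, along with its PRC2 partners, and I'd be moving promoter repressors into the enhancer column.

The pulldowns know nothing of peak annotations. They sample every fragment a protein sits on, and Polycomb spreads around weak promoters where both marks are similarly low. That gives near ties, with PRC2 known to edge toward H3K4me1 in these cells.

So I'll edit the script first. It must print the H3K4me3/H3K4me1 ratio, flag every PRC1 and PRC2 subunit from a name list, and annotate their enhancer calls as "possibly around repressed promoters".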